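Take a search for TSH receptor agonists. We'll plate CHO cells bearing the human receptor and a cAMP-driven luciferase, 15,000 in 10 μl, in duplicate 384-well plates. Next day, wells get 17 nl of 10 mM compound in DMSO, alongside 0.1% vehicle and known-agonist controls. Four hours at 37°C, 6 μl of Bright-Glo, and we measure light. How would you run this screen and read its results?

We would run the screen as described and take compounds that raise luminescence on both duplicate plates as candidate agonists. Receptor activation raises cAMP, and four hours gives luciferase time to accumulate.

Adding 17 nl to 10 μl is about a 590-fold dilution, giving 17 μM compound and 0.17% DMSO. Might that solvent impair the cells or reporter? CHO cells generally tolerate roughly 0.5% over a few hours, and Bright-Glo dilutes it further for the reading. Every compound well gets the same amount, and the 0.07 percentage point difference from vehicle is too small to create or conceal a convincing response.

We let the plates reach room temperature, add reagent, allow a few minutes for lysis and read. On each plate, we set vehicle to 0% and known agonist to 100%, looking for a Z′ of about 0.5 or better. We select compounds more than three standard deviations above baseline in both duplicates, then run dose-response curves. Those that activate our cells but not reporter cells lacking the receptor go forward as TSH receptor agonists.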